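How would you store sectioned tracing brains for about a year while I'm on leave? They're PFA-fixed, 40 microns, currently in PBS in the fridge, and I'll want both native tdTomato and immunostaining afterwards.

Move them into cryoprotectant and keep them at -20 °C in the dark. Native tdTomato and most antigens survive well for a year that way.

1. Make up 30% ethylene glycol and 30% glycerol by volume in 0.05 M phosphate buffer, pH 7.4, which stays liquid at that temperature.
2. Transfer the sections into 1 to 2 ml per series in screw-cap tubes, or in well-sealed plates if you need to preserve their order.
3. Leave them overnight at 4 °C to equilibrate, then move them to an alarmed freezer without automatic defrost. Use solvent-proof labels, and leave a box map with a colleague.
4. When you return, wash them three or four times for ten minutes in PBS before staining, and try one series first.

If you can, image a few key sections before you go, as a reference. Should the tdTomato fade, an anti-RFP antibody will recover the labelling.

PBS with 0.02 to 0.05% sodium azide at 4 °C is a workable fallback, though evaporation and fading are more likely. Just don't leave them in plain PBS, where they're liable to grow mould.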